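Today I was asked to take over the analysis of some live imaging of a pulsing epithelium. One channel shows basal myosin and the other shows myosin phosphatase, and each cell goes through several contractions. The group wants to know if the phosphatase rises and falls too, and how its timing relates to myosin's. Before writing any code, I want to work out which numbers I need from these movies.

What would a phosphatase pulse look like? If protein arrives from deeper in the cell, a cell average will catch it. But in fly follicle cells, phosphatase shifts within the basal plane toward the myosin patch, and the total scarcely changes. My tissue may differ, so I need both a small region and the whole cell.

Could I just use the cell interior? For a patch occupying fraction p and drawing evenly on the rest, an enclosing mask of fraction f keeps p(1 − f)/[f(1 − p)] of the amplitude. With p = 0.2 and f = 0.8, I would keep one sixteenth. The losses would swallow nearly all the gain, so the region really must be small.

First I'll center every frame on the cell's centroid and average myosin through time. My square goes on the brightest medial patch, within its half-maximum contour and off the junctions. The phosphatase channel gets no say. The square then stays put in the cell, since chasing bright pixels could create a correlation, although I'll need a tracking region if the pulses travel. Nobody has settled the right size, so I'll vary it in a few cells and make the smallest with a consistent delay my rule.

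Next I'll take both channels' means from the square and the full outline, correct bleaching, and scale each trace by its average. The first autocorrelation peak past zero is my period. My delay is the τ maximizing corr[myosin(t), phosphatase(t + τ)], positive if phosphatase lags, and phase is 360° × delay / period.

Then I'll compare the two scales. A local rhythm over a flat total would suggest redistribution, whereas a rhythm at both would suggest net recruitment.

Before believing redistribution, I want to see the surroundings darken as the patch fills, and the amplitude fall as I enlarge the square. I'll also request inert fluorophore movies to check for contraction and focus effects, and antibody stains at different pulse stages to check the untagged protein.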